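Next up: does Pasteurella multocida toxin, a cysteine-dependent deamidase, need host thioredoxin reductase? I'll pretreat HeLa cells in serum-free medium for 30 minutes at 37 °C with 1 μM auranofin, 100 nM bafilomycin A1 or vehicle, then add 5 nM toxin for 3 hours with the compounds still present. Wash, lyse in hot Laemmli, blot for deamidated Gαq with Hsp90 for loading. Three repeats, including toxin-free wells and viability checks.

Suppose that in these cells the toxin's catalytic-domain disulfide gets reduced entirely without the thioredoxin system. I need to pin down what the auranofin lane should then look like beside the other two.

If reduction needs no thioredoxin system, inhibiting the reductase should leave the toxin active, so I need to ask what else separates the auranofin wells from vehicle.

My first thought is that gold binds thiols, and this enzyme uses a catalytic cysteine. Auranofin is in 200-fold excess over toxin, with no serum albumin to absorb it. But in the medium that cysteine is tied up in the disulfide, a poor target for gold. It becomes available on reduction inside the cell, where it competes with millimolar glutathione and abundant protein thiols. Auranofin hits thioredoxin reductase at low doses because of its unusually reactive selenocysteine. To erase the signal directly, it would need a similarly strong preference for the toxin and would have to keep most of it blocked for three hours, since even residual activity accumulates deamidated Gαq. That is possible, but merely having a catalytic cysteine does not make it likely.

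I also wonder whether the treated cells are stressed enough to take up less toxin or to oxidise their cytosol. Serum-free medium makes auranofin more potent, but 1 μM for three and a half hours should leave uptake and the glutathione pool largely functional. The viability checks and Hsp90 will expose substantial injury or cell loss.

So I expect the auranofin lane to show a strong deamidated Gαq band, about equal to toxin plus vehicle. The bafilomycin lane should be faint or blank, because the toxin needs endosomal acidification to reach the cytosol, and the toxin-free lanes should be blank, with Hsp90 even throughout. To report that as independence from the reductase, I would confirm that its activity was suppressed in parallel wells. Only if the band unexpectedly fell would I need to test auranofin directly against the reduced catalytic domain.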